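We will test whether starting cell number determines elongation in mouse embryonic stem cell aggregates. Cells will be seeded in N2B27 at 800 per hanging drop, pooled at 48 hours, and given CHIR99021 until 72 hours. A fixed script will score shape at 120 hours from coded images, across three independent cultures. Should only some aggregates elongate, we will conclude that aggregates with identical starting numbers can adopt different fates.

Review: Subjective scoring is the usual objection to a shape assay, but the coded images and fixed script answer it.

My concern is that the quantity said to be constant is set for each container, while the outcome is scored for each object formed inside it. Whenever self-assembly comes between dispensing and measuring, equal inputs need not produce equal objects. Unrecorded differences at the start can then pass for spontaneous differences at the end.

In this proposal, 800 describes the drop, and an individual aggregate may have received only a small share. Because size affects elongation, a mixture of shapes could reflect the very variable that the authors claim to have excluded. Fusion after pooling would obscure matters further.

Hanging drops of about 800–1,000 mouse ES cells in N2B27 typically produce multiple aggregates of varying size. This rests on limited, qualitative evidence and has no established explanation. However, the single aggregates obtained in drops with serum and LIF, or in wells with N2B27, offer no assurance for this design.

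I recommend seeding counted cells into non-adherent, round-bottomed 96-well plates, starting near 300 per well and testing roughly 200–800. Above about 600–800, expect more disorganised aggregates or multiple outgrowths. Keep the 48–72 hour pulse. Verify at 48 hours that each well contains a single aggregate, and keep them apart throughout, so that every final shape can be assigned to a known starting number.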